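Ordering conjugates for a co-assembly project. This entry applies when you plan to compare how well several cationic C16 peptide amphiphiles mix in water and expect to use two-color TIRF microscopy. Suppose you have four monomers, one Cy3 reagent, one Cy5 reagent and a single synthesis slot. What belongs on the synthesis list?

Making one conjugate per monomer is customary, but it hides a dependence: in these fibers, reversing the dyes alters the cross-correlation's mean and distribution, even at 5 mol% far from the β-sheet segment.

1. Make both conjugates of each monomer if images might support a ranking, because you must first compare both assignments across independent preparations.
2. Reserve unlabeled material, because circular dichroism (departure from additivity) and hydrogen/deuterium exchange (converging kinetics) suggest mixing without dyes.
3. Budget for those two assays as your qualitative ranking, and book microscopy for seeing shared fibers, separate fibers or large blocks.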